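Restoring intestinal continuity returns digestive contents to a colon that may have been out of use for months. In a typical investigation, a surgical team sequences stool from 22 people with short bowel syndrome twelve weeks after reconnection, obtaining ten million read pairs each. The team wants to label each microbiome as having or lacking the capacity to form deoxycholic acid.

Five of the eight bai genes belong to large enzyme families found well beyond bile acid producers. This probably explains why baiA, baiB, baiCD, baiF and baiH can appear together where almost no deoxycholic acid is made. Their agreement offers no protection against a false positive.

Build the label around baiE instead. With baiG or baiI beside it, report capacity, confirming that the common five are there too. With none of the three, report no detected capacity. Examine alignments for anything in between, and follow baiE if forced to choose. Eubacterium sp. c-25, for example, is a producer without baiG.

A negative is only as good as the database. Combine c-25 with Clostridium scindens, Dorea sp. AM58-8 and the uncultured Oscillospiraceae that can supply most gut baiE. Add homolog decoys, then begin with 80% identity across 30 residues and two independent fragments per gene. Weakening those criteria cannot replace diversity, since distant baiE relatives exist outside complete operons.

At this depth, rare carriers can escape detection. The criteria are also provisional and should be calibrated against fecal bile acid measurements.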